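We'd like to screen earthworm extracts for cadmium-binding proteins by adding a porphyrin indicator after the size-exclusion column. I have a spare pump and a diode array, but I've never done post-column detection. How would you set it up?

I'd pump in a preformed cadmium-porphyrin complex and watch for proteins that strip out the metal. Include SDS, because proteins can bind the released dye and shift its absorbance towards that of the complex, hiding real binders. Free porphyrin competes poorly for cadmium already held by metallothionein. Try these starting conditions.

1. Run the column without detergent at 0.5 mL/min in 20 mM Tris, 100 mM sodium nitrate, pH 7.5. Avoid EDTA, DTT and phosphate, and extract cold with a little TCEP to protect thiols.
2. Prepare 10 µM of the water-soluble porphyrin TPPS with 8 µM cadmium in 100 mM sodium borate, pH 9. Protect it from light and confirm complex formation by scanning. Then add SDS to 0.3%, giving 0.1% after mixing.
3. Add it at 0.25 mL/min through a PEEK tee, followed by 4 m of knitted 0.5 mm bore tubing, giving about a minute to react. A pulse damper and restrictor on the reagent line will steady the baseline.
4. Record full spectra. Binding should lower absorbance near 432 nm and raise it near 414 nm.
5. Inject buffer, then metal-free metallothionein as a positive control. Lengthen the coil if the response is weak.

SDS may unfold some binders, so scan cadmium-free TPPS with your highest protein load and use the least SDS that holds the peak at 414 nm.

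Run each extract without porphyrin too, because earthworm haemoglobin absorbs in the same region. Expect late peaks from glutathione and other small ligands, and collect everything as cadmium waste.

Proteins already saturated with cadmium will be missed, so for exposed worms, also measure cadmium in fractions collected without reagent, using ICP-MS or atomic absorption.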